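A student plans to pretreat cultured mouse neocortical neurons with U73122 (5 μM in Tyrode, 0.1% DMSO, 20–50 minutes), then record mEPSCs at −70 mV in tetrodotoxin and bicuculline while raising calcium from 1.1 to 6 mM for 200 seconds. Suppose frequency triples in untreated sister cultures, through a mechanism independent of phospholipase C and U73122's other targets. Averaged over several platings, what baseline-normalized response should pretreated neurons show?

Let's start with what we're dividing: each neuron's mEPSC frequency in 6 mM calcium by its own frequency in 1.1 mM. We've stipulated that the mechanism linking the two involves neither phospholipase C nor anything else U73122 hits, so we need some other route for pretreatment to change that ratio.

Could the solvent provide one? DMSO can alter membranes and promote fusion, but substantial effects generally need percent-level concentrations. At 0.1%, we have about 14 mM of a freely permeant solute, with no sustained osmotic gradient after 20–50 minutes. It would also have to change calcium sensitivity itself, since scaling both rates equally cancels out. That is unlikely at this dose.

What if U73122 shifts the resting frequency? Again, a proportional shift cancels. We would compress the ratio if the drug added a separate, calcium-insensitive stream of events, but that stream would have to equal the whole original baseline to turn threefold into twofold. Nothing given points to that, and the raw baseline rates would reveal it.

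So we should expect pretreated neurons to rise about threefold, to roughly 300% of their own baseline, essentially matching the untreated sister cultures.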